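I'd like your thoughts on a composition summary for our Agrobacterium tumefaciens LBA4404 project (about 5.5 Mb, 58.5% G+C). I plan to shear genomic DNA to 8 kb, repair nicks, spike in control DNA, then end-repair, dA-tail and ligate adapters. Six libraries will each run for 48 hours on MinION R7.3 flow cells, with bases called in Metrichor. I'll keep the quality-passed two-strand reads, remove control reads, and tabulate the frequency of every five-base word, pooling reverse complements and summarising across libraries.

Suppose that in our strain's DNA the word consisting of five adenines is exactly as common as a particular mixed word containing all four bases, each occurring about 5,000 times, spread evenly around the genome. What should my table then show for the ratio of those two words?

The true ratio is one, and the table will reproduce it only if both words are sampled and called equally well. Sampling is a small concern. Both words are spread evenly, 8 kb fragments contain plenty of surrounding sequence, and there is no PCR to select by composition. Library preparation is therefore unlikely to favour either appreciably.

Base calling matters much more. The R7.3 pore reports a current determined by roughly five bases at once, and Metrichor infers sequence from the steps between current levels. A mixed word generally produces a series of distinguishable steps. Within a run of adenines, successive positions give nearly the same current, and the time spent at each is too variable to count bases reliably. Steps are merged or missed, so runs tend to be called too short. A five-base run called as four loses the word entirely, while longer runs lose some or all of their overlapping occurrences.

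Ordinary errors also destroy copies of the mixed word, but these are partly replaced by miscalls of similar words. Homopolymer shortening is directional and is not balanced in that way. With roughly 10–15% error even in passed two-strand reads, concentrated in such contexts, the effect should far exceed counting noise. The opposite strand offers little rescue because it presents a run of thymines with the same difficulty. Pooling reverse complements and combining six libraries simply preserves the shared bias.

The table should therefore show AAAAA/TTTTT clearly under-represented, with a ratio to the mixed word consistently below one. A value around one half is a rough guide, with the actual size depending on the caller version, run lengths and mixed word chosen. That deficit would be a measurement artefact. For genomic composition, count words in an Illumina-polished assembly or accurate short reads, and use the discarded control reads against their known sequence to gauge the bias.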